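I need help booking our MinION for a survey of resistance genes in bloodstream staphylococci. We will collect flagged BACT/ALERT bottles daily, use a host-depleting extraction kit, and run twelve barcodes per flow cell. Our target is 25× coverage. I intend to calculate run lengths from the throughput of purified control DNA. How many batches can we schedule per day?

Your timetable transfers a rate measured on clean material to processed specimens. Whatever those specimens carry can depress the response, and the clean standard gives no warning. In vaccine potency assays, for example, a preservative lowers the signal on the antibody plate, so a preservative-free standard misleads.

Your control DNA has that same blind spot. Host-depleted blood culture extracts can rapidly kill pores, probably because of carried-over contaminants. Your calculated runs could then fall well short of coverage, and the survey would undercount resistance genes. Longer bookings would not revive the pores.

Depletion works in some laboratories, but you don't need it. Only about 30–40% of the sequence from these bottles is human, so even perfect removal gives roughly 1.6 times the useful output. Take 1–1.5 mL of untreated broth directly into the BiOstic inhibitor-removal kit. Leave time for a 1.8× AMPure XP cleanup whenever A260/230 is below 2.2, and hold back samples that still fail. With 200 ng per barcode, book about 7–8 hours per batch, or one per working shift. Confirm that on real bottles, calculating coverage after removing human reads in software.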